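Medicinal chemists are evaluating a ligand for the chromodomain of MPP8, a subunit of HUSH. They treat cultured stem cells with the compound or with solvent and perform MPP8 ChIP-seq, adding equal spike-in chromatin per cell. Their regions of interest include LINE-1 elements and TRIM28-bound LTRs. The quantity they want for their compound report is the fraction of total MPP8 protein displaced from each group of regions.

Begin with what the antibody collects. After normalization and background subtraction, the signal at a region is approximately S = k(H + I), where H is MPP8 within HUSH, I is MPP8 bound independently, and k is a recovery factor assumed to be equal between samples. The ratio between conditions is therefore

R = S(compound)/S(solvent) = (H′ + I′)/(H + I),

with primes marking treated cells.

Trouble arises when R is used to estimate H′/H. At TRIM28-bound LTRs, I can grow enough to push R above one while H shrinks. A question about HUSH occupancy would thus require measuring its defining subunit, TASOR, in both conditions and sorting the MPP8 changes by TRIM28 occupancy.

Here, the chemists are asking about total bound MPP8. That quantity is H + I, exactly what their antibody measures, so the sum need not be separated. The ordinary calculation is right: the net fraction displaced is 1 − R. They should compute it for each group of regions in each replicate and report it as the loss of MPP8 from chromatin.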